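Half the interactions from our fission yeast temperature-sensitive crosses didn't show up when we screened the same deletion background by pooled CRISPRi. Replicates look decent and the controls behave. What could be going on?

My best bet is that knockdown and temperature-sensitive alleles impair the genes to different degrees. Recovering half across such different methods isn't alarming. I'd consider these causes in order:

1. The knockdown misses the informative range. Guides that do nothing, or kill both backgrounds, cannot reveal an interaction. Check the missing genes' depletion in wild type, then try other guide positions for weak effects or attenuated guides for severe ones.
2. The conditions differ. Semipermissive temperature adds stress, and crosses also demand germination and colony formation. Match temperature and medium where possible, remembering that thiamine in YES represses nmt-driven dCas9.
3. The scoring hides them. Compare individual guides, and express depletion per doubling if the deletion grows slowly. Misses that trend the right way suggest limited power.
4. The interaction depends on the allele or strain. A mutant protein can lose one function or poison a complex, and deletion stocks can acquire suppressors. Try a second allele and a freshly made deletion.

Replot the existing data first, then take about six misses and test two or three guides each in both backgrounds, alongside the ts strains, with RT-qPCR to check repression. If intermediate knockdown still shows nothing, confirm the original interaction by tetrads and use a degron as an independent test.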